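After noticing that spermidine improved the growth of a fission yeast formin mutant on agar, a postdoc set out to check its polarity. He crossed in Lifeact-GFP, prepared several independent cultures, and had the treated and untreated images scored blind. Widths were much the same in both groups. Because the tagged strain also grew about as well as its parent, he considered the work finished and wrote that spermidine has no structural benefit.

Blinding and replication were sensible, but neither addresses something present in every imaged cell. Lifeact can make an actin mutant more normal in shape, shrinking the apparent treatment effect. Similar growth of the tagged and parental strains cannot establish similar morphology.

I would first put those two strains side by side, untreated and stained with calcofluor. Narrower tagged cells would show suppression by the reporter. I would then complete the design with wild type and spermidine treatment, checking growth in the imaging medium. For every independent repeat, take the width lost on treatment in untagged cells and subtract the width lost in tagged cells. Report that masking estimate with its confidence interval, and trust the untagged measurements if the reporter changes anything.

If a spermidine-degrading enzyme can be identified, deleting it may reveal a further effect. Stronger rescue across twofold dilutions would suggest that intact spermidine acts, and imaging would require untreated double mutants.

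Support for masking is limited to one glutathione example. If clearly misshapen untagged cells grow better yet stay misshapen, Lifeact does not explain his finding.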